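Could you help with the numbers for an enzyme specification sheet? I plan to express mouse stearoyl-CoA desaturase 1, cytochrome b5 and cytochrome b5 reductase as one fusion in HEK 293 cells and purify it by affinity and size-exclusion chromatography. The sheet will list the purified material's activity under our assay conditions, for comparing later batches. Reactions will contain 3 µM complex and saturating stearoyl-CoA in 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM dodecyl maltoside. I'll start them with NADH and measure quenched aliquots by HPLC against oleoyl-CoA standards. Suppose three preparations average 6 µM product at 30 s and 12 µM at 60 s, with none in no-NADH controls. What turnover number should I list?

Product accumulates at 6 µM per 30 s in both intervals, giving 0.20 µM per second, or 12 µM per minute. Dividing by 3 µM complex gives 4 per minute. What matters next is whether the comparisons behind that figure are fair.

The first comparison is between quenched samples and oleoyl-CoA standards. Long-chain acyl-CoAs can be lost with precipitated protein, and a loss affecting only the samples would not cancel against clean standards. It would take a 25% loss to turn a true 4 per minute into 3, and nothing given suggests poor recovery. Passing the standards through the same matrix and quench covers this. The blank no-NADH controls already argue against co-purified product or substrate being counted in the product peak.

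The second is between detergent and membrane. Micelles could let the fused domains meet in a way that a bilayer would not, and the rate in the endoplasmic reticulum might differ considerably. However, the sheet describes purified material in a stated assay, and later batches will be measured in the same 1 mM dodecyl maltoside. The detergent is part of the definition of the activity, so even a large effect would not invalidate it.

The third is between the measured interval and a sustained catalytic rate. Only four turnovers per complex have occurred by 60 s, so a first-turnover burst or progressive inactivation could matter. Either would have to bend the time course or displace its intercept, yet the two points extrapolate through zero. Neither is appreciable within this window, although longer incubations might slow.

The sheet should list an apparent turnover number of 4 min⁻¹ (0.067 s⁻¹) per fusion complex, measured over the first 60 s with saturating stearoyl-CoA. It should state the 3 µM total complex, buffer, detergent, NADH concentration and temperature so that later batches are assayed alike.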